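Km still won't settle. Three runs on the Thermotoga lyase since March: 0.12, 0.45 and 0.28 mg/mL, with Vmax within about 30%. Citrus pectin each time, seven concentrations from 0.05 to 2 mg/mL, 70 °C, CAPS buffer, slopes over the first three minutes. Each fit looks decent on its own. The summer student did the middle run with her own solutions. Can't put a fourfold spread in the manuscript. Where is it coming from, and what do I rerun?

My bet is the substrate's methylation, which can shift Km severalfold while changing Vmax much less. Citrus pectin lots differ in methylation and chain length, and hot alkali reduces both, so preheating history matters too. Calcium and pH come next: CAPS adjusted at room temperature drops substantially at 70 °C.

1. Refit the old data by nonlinear regression, checking confidence intervals and whether the lowest concentration traces curve within three minutes.
2. Compare recipes and pectin lots for all three runs, and test any surviving solutions side by side at 0.1 and 2 mg/mL. If lots differed, measure their methylation and size profiles, since labels can mislead.
3. Rerun on three days with one pectin lot, fixed calcium and pH set at 70 °C. Use eight concentrations from 0.025 to 3 mg/mL with matched blanks, adding pectin just before enough enzyme to give linear traces.

Report the mean and SD, with the lot and its measured methylation. If scatter persists, use polygalacturonate, provided the enzyme accepts it.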